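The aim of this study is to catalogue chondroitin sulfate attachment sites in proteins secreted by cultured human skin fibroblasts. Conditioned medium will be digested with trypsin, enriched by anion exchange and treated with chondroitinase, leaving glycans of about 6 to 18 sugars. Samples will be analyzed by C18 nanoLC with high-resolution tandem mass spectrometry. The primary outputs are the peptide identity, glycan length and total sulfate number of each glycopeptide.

**Acquisition.** Each sample will receive one positive-mode run at about 1.8 kV, with MS1 at 120,000 resolution and HCD at 30% and 40%. Although sulfate is labile, its loss appears small during gentle ionization and is extensive only on fragmentation. We will therefore omit negative mode, which sequences peptides poorly, and switching, which consumes cycle time.

**Assignment.** Identification will require at least three b/y ions, the bare peptide or a linker ladder, and m/z 362.11. Because fragments undercount, sulfate number will come solely from the precursor as s = (M − peptide − 993.2809 − 379.1115k)/79.9568. M is the neutral monoisotopic mass less adducts and other modifications, and k counts disaccharides beyond the hexasaccharide. Integer solutions must agree within 10 ppm. A fragment 212.0086 Da above the peptide will flag phosphoxylose, whose phosphate will be excluded from the count.

**Quality control.** The supporting evidence lacks a direct polarity comparison, so we will overlay precursor chromatograms 79.9568 Da apart. Separated peaks will support real glycoforms. Substantial exact tracking will prompt gentler source settings, and affected counts will be reported as minimums.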